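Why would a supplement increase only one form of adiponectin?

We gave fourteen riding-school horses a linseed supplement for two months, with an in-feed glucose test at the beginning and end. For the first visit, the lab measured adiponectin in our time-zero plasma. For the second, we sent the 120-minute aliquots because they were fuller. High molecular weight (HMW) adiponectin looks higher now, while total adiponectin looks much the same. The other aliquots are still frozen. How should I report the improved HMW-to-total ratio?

This pattern can arise whenever a resting sample is compared with one taken after a glucose meal. Within two hours, HMW adiponectin can increase by something like 20–50% while the total stays about level, so the ratio goes up too. The mechanism is unknown. Your change of aliquot could explain the whole apparent benefit, and swapping the order could have suggested harm.

The most useful thing you can do is assay the second visit's time-zero plasma. I would proceed like this.

1. Confirm from the records when each horse last ate and when each tube was drawn. Resting samples need at least three hours without hay or concentrates, with the same conditions at both visits.
2. Measure HMW and total adiponectin in the stored pre-meal aliquots. Recalculate the changes in concentration and ratio using only time-zero results.
3. Check the meal effect in your own horses. For each one, take the second visit's 120-minute HMW concentration minus its time-zero concentration that day. Apply a Wilcoxon signed-rank test to the differences, and set their size beside the increase you were attributing to linseed.
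4. If the stored plasma is insufficient, resample at rest while the horses are still on the supplement. If that is impossible, state that supplement and sampling effects cannot be separated.

Please don't subtract a standard percentage. Some horses show no rise, and the response tends to be greater in mares than geldings, and in ponies and lighter animals. Using post-test tubes throughout could therefore still distort group comparisons. Glucose and insulin responses appear to be poor guides to the rise, so adding them as covariates is unlikely to rescue the analysis.

Next time, collect enough blood for both adiponectin assays, insulin and glucose just before offering the meal. Take the two-hour insulin and glucose sample through a catheter or with a second needle.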